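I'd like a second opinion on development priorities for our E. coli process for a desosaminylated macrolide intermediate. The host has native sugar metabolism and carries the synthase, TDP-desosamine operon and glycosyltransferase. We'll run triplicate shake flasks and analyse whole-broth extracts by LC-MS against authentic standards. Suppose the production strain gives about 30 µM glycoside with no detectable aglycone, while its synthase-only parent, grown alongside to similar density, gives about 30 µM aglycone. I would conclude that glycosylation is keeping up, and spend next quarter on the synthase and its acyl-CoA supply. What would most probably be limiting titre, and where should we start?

Missing aglycone would not by itself show that desosamine transfer is keeping up. Native E. coli pathways draw on TDP-4-keto-6-deoxyglucose, the same intermediate your operon needs, and a permissive glycosyltransferase can attach host sugars or incompletely processed ones. Aglycone could then disappear into glycosides that an analysis aimed at your standards would miss.

Your parent strain puts a limit on that possibility, however. It makes about 30 µM aglycone, and the production strain recovers about the same molar amount as the correct glycoside. A large hidden pool would require the production strain to make substantially more macrolactone than its parent. Is there a reason for the parent to understate that capacity? The additional genes impose an expression burden, which would usually reduce output. Glycosylation might relieve product inhibition or protect an unstable aglycone, but side reactions would then have to cancel the gain almost exactly. That is possible, although nothing you describe suggests it.

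The measurement also looks fair. An amino sugar greatly changes ionisation, but authentic standards account for the different responses. Whole-broth extraction covers differences in export or cell retention, and parallel growth to similar density makes biomass an unlikely explanation. A ceiling imposed by glycoside toxicity would not readily explain why the parent stops at the same concentration without making any.

With the molar balance closed and no aglycone accumulating, I am reasonably confident that macrolactone formation limits titre, through either synthase activity or precursor supply. These data cannot separate those two, and glycosylation may become limiting once flux rises. Spend the quarter as you propose, starting with acyl-CoA supply in the production strain because precursor feeding is quick to vary, then moving to synthase expression.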